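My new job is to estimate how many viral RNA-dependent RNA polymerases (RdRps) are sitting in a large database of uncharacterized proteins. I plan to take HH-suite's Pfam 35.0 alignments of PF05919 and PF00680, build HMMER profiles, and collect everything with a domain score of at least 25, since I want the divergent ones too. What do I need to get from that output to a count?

A quick tally by profile name could be about ten times too high. Both families are named as viral RdRps, but at this cutoff most of what these two profiles retrieve looks more like reverse transcriptase (RT).

Each alignment holds RT-like sequences next to a distinct RdRp group, which is probably why. RTs are also abundant, distant relatives of RdRps, so they might get past even a clean profile. Either way, I need to ask which of the two enzymes each hit resembles more, and one score can't tell me that.

First I'll build a tree from each alignment. Named RdRps will show me the RdRp group, and maturases and group II intron proteins will show me the RT group. Then I'll build a separate profile from each group.

Next comes the step that really changes the count. I'll score every hit against both the RdRp and RT profiles and keep it only if the RdRp score is higher. A protein that clears 25 comfortably still goes if it fits RT better.

After that I'll run the survivors through BLAST and PalmScan, dropping any with a strong match to an RT or an RT-like core. The only proteins here that I can accept on their best hit alone are those with an intact RdRp core and a close, full-length match to a verified viral RdRp.

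Could I just raise the cutoff? People have used the two-profile approach in real searches, but without comparing it with stricter cutoffs or counting the true RdRps it discards, so I won't claim it is better or loses nothing. It does address the question I need answered. I'll start with the trees, and the number I hand over will be the screened survivors, described as candidate RdRps.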